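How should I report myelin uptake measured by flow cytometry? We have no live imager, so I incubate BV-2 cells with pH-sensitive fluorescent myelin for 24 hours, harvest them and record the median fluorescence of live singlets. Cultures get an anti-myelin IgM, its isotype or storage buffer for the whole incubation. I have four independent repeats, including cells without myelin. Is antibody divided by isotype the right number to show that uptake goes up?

That number cannot show it alone. Your isotype spent a day with living cells, which makes it a treatment, and control IgM can drive myelin uptake below the buffer level. A cytometer will register that drop just as an imager would. A hypothetical 20% drop gives an inert antibody a ratio of 1.25.

Subtract the no-myelin fluorescence from each median, then work out three ratios per repeat:

- Antibody/buffer tells you whether uptake rose, so make it your main result.
- Isotype/buffer tells you whether the control moved the baseline.
- Antibody/isotype tells you whether any rise is particular to your antibody.

Log the ratios, calculate confidence intervals across the four repeats and convert back. You can claim a rise when the whole antibody/buffer interval exceeds 1, and a specific rise when the antibody/isotype interval does as well. Publish all three.

Don't borrow anyone else's correction factor, because the suppression is known from just one lab's control reagent. If you see it, check that buffers match and preservatives were removed, then try a different nonbinding IgM.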